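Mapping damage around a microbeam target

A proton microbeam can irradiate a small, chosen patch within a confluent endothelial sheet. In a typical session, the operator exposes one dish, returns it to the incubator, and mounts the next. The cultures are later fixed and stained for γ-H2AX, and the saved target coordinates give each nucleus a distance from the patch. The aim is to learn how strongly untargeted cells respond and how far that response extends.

The step that needs most care is the return to the incubator. One might expect the stirring to spread a diffusing signal and increase distant damage. However, cells appear to act as relays, regenerating the signal through ATP release, IP3 and calcium, so the diffusion distance √(2Dt) does not limit its reach. Movement probably sweeps messengers out of the still layer above the cells and weakens the relay. Damage can then decline even millimetres away. Mock-irradiated dishes cannot correct for this, having no induced signal to dilute.

Keep each dish warm and at rest from exposure to fixation, and leave its medium unchanged. Where beam time forbids this, hold a subset in place, give both groups their own shams, and fix at the same interval. Calculate 100 × positive nuclei / total nuclei in a predefined band and subtract each group's sham percentage. The stationary value minus the transferred value estimates the bias.

Without this check, describe transferred cultures as probably underestimating the response. Support for the effect is narrow, and it may differ with cell type, density or fixation time.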